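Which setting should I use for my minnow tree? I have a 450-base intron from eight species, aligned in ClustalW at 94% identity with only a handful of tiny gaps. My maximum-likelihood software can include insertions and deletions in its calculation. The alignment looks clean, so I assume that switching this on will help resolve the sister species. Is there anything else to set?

A quick run could group your minnows by indel events that never occurred. ClustalW collapses unrelated positions together even in clean-looking alignments, which can cost the indel model its whole lead and a little more. For sister relationships, set gaps to missing. Keep the model in mind for relative branch lengths, where it can still do better. The topological difference is slim and not firmly measured. To test it, simulate comparable introns, strip their gaps, realign them in ClustalW, and count how often each setting recovers the generating tree.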